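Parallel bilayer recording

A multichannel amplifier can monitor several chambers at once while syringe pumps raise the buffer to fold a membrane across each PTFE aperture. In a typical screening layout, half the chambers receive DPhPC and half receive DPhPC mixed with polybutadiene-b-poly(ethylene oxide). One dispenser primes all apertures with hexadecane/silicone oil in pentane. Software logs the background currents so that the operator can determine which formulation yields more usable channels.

A shared dispenser must deliver an oil that suits every membrane it serves. DPhPC accepts hexadecane with or without silicone oil, but hybrids reportedly leak when silicone is included, which could unfairly lower their yield. Use silicone-free tubing, chambers and films, and prime every position with 4% v/v hexadecane in pentane. Count a channel as usable when its leak is below roughly 0.1 nS and its capacitance excludes an oil plug. Support for this rule comes from just one short copolymer, so verify it on a new instrument by running both formulations with both oils.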